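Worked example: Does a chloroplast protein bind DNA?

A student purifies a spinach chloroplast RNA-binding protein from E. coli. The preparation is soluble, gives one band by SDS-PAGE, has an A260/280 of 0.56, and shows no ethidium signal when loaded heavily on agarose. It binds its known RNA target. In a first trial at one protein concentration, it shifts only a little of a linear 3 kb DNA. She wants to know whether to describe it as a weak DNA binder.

Titrate the protein, just as it is, against a fixed amount of DNA. A single concentration cannot show whether binding grows with dose, and that is the main information still missing.

A faint shift calls for more preparation when a recombinant protein carries RNA from its bacterial host. Such RNA can withstand even denaturing purification and conceal DNA binding, in which case RNase-treated and mock-treated portions must be compared. Here, however, the absorbance ratio lies within the range of about 0.5–0.7 expected for clean protein, and the heavily loaded agarose lane is blank. There is no appreciable RNA to digest, so the ordinary assay is appropriate.

1. Dispense 10–15 ng of the linear DNA into each tube of binding buffer. Adjust this amount if the free band is hard to see.
2. Add protein in steps from 0.1 to 0.8 µg, drawing on a single aliquot and keeping volume and salt constant.
3. Prepare one tube containing only DNA to mark the free probe. Prepare another containing only the largest amount of protein, to show whether the stock contributes a band.
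4. Incubate for 30 minutes at 37°C, separate on 1% agarose, and stain.
5. Score the result as binding if free DNA diminishes as protein increases and a slower band appears that is missing from the protein-only lane. If the shift is just beginning in the last tube, extend the series as far as solubility permits.

If only a small fraction of the probe moves at the top of the range, the student can report weak binding under these conditions, stating the concentrations used. That conclusion concerns the purified protein in vitro. Sequence preference and association with DNA inside the chloroplast require separate experiments.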